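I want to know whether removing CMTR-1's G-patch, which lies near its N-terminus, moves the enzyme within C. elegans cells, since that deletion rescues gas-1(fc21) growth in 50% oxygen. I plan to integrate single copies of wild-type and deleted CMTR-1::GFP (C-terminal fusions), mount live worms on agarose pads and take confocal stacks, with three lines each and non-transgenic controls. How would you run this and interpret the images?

My detector reports green emission, whether it comes from intact fusion, clipped GFP or gut granules. The non-transgenic worms reveal autofluorescence, and imaging hypodermis avoids most of it. Free GFP could mimic cytoplasmic relocation, but only if the deletion markedly increased cleavage. That seems unlikely, and an anti-GFP blot would check it.

Could the tag disable CMTR-1? It sits at the opposite end from the deletion and is identical in both constructs, so it would have to override targeting or affect one version selectively to mislead me. I consider that unlikely, though I'd confirm that the deleted fusion still rescues gas-1(fc21) in 50% oxygen.

If nothing moves, I expect both versions of this cap methyltransferase to look mainly nuclear, with matching nuclear-to-cytoplasmic ratios and no puncta beyond those in controls.

I'd go ahead, using the same promoter and checking that the deletion spares any predicted nuclear localisation signal. I'd immobilise stage-matched worms with beads, avoiding azide, image promptly at fixed, unsaturated settings, and compare background-subtracted ratios and puncta in the same cell type. A shift across all three deletion lines would mean that the G-patch influences localisation, though showing that relocation causes rescue would require retargeting the enzyme independently.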